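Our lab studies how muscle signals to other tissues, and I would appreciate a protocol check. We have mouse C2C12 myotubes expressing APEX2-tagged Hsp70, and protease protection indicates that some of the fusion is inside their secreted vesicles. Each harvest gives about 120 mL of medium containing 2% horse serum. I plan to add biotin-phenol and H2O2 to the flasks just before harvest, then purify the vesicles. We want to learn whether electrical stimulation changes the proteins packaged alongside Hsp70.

Your vesicles would be spread through 120 mL of medium at the moment of labelling. In that state they can end up with no detectable biotinylation, despite containing the fusion, while the cells label strongly. Purifying them afterwards will not rescue it. Dilution is the proposed cause, though loss of peroxide or radicals to cells and medium has not been excluded. Reverse the order so that you label an intact vesicle pellet.

1. Deplete the horse serum of vesicles, and condition medium for about 48 hours on stimulated and resting myotubes.
2. Draw it off untreated. Any myotube labelling should be a separate reaction.
3. Centrifuge for 10 minutes at 300 × g, then 20 minutes at 2,000 × g, keeping the supernatant. Leaving out a 10,000 × g step preserves larger vesicles.
4. Reduce each harvest to about 12 mL by ultrafiltration. Split it into test and control portions, and pellet both by polymer precipitation.
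5. Bathe the unlysed pellets in 500 µM biotin-phenol for 30 minutes. Add H2O2 to 1 mM for one minute to the test pellets only. Take great care not to dislodge them.
6. Quench and wash using 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then extract in RIPA containing all three.
7. Run about 25 µg per lane for streptavidin-HRP detection. Verify the fusion, Alix and CD81, and the absence of calnexin. If little fusion remains, check for pellet loss and scale up.
8. Enrich test and control lysates on streptavidin beads, since polymer also precipitates contaminants. Submit them for mass spectrometry once the test signal is strong in the eluate and weak in the flow-through.

This advice rests on qualitative HEK293 evidence, so first confirm a clear peroxide-dependent smear in your muscle vesicles. Read differences after stimulation as possible changes in co-packaging, because labelling over roughly 20 nm cannot identify direct Hsp70 partners.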